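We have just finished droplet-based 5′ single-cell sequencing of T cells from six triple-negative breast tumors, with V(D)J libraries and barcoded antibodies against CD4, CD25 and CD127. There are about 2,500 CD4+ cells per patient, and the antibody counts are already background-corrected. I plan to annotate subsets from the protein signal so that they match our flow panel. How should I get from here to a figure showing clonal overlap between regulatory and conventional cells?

The usual annotation calls CD25+CD127-low cells Tregs and everything else conventional, which can put Treg-like cells on both sides of your comparison. In breast tumors, CD25+CD127+ cells can carry an activated Treg program and many of the same clones as Tregs. Labeling them conventional can inflate overlap whether the antibodies carry fluorophores or barcodes. I would proceed as follows.

1. Remove doublets and draw three gates on each patient's antibody counts: CD25-negative regardless of CD127, CD25+CD127-low, and CD25+CD127+. This choice matters most. Keep the third group under a provisional Treg-like label, since filtering it out would conceal a possible intermediate.

2. Compare RNA across the gates within each tumor. Expect the double-positive cells to exceed CD25-negative cells in FOXP3, CTLA4, CCR8, LAYN and TNFRSF9, with lower but detectable IL7R. They may cluster with Tregs. If they instead show high CD40LG, TCF7 and ANXA1 without that program, read them as conventional. The expectation rests on limited evidence, so let your cells decide.

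3. Flag CD25+CD127-low cells with little FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.

4. Convert clone counts to frequencies within each gate and patient. For all three pairs of gates, compute Morisita–Horn similarity, 2Σxy / (Σx² + Σy²), with x and y being each clone's two frequencies.

5. Identify clones found in all three gates, and total the Treg frequencies of clones shared with each other gate.

6. Estimate misassignment from antibody background and residual doublets, your counterparts of sort impurity. A few percent can explain stray members of a dominant clone.

Make the figure show three similarities per patient, and put the pooled version in a sensitivity panel. If overlap appears only after pooling, attribute it to the double-positive cells. Neither that finding nor pseudotime would establish which population gives rise to which.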